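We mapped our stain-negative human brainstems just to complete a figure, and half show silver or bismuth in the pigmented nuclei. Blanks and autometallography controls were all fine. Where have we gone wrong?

Probably nowhere. Stain-negative cases often contain metal in the locus ceruleus, usually silver, so half is unsurprising there, though other nuclei may differ. Autometallography is more sensitive but detects only catalytic deposits, chiefly metal sulphide or selenide clusters, whereas mapping measures the element whatever its chemical form. Neuromelanin binds metals, so silver or bismuth could be held there in a form that does not develop, or, less likely, give grains too sparse to see against the pigment. Your controls show that the stain worked, but not that it detects every form. Proving the form would need speciation analysis.

The main artefact to exclude is contamination. If you mapped the stained sections, or ones that shared their dishes, the silver could be from the developer, although that would not readily explain bismuth. Recut a few positive and negative cases with a fresh blade and map them unstained, in mixed order. Check that silver 107 and 109 appear in their natural ratio of about 1.08, and that the signal follows the pigmented neurons. Also see whether positivity tracks fixative or processing batch, since pigment can take up metals after death.

If it reproduces, confirm a few cases by solution ICP-MS on dissected tissue, ideally frozen, and check the histories for bismuth medicines or silver exposure. Report these cases as autometallography-negative with metal detected by mapping, and revisit any analysis that treated them as metal-free controls. Run both methods on every case, since neither can screen for the other. In stain-positive cases, attribute grains to silver only if potassium cyanide pretreatment of an adjacent section abolishes them, following your cyanide safety procedures.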